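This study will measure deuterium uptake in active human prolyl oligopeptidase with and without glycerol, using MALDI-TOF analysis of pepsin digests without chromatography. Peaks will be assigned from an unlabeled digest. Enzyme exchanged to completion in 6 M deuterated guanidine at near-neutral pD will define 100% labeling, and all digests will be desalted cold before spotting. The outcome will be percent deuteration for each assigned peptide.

The 100% standard places an active protease in near-neutral guanidine, where this enzyme loses particular peptides containing proline and alanine. The extent and cause are unknown, and switching to MALDI gives no reason to assume they will be present. A single standard could therefore leave assigned peaks impossible to normalize.

We will prepare one standard with KYP-2047, initially added ahead of the denaturant, and another with vehicle alone. Both will receive reductant, match the samples' deuterium fraction, stand for 3 hours at 25 °C and undergo the samples' workup. Each peak list will be checked against the unlabeled digest, noting proline and alanine in absent peptides. That check will also guide the inhibitor dose, since neither the requirement in guanidine nor the degree of rescue is established.

Percent deuteration will be 100 times the sample's mass shift divided by the standard's. The vehicle standard will supply every peptide it retains, including the catalytic peptide, which covalent inhibition may make undetectable. The inhibited standard will supply those it restores. Peptides absent from both will prompt a review of inhibition and preparation and be compared uncorrected.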